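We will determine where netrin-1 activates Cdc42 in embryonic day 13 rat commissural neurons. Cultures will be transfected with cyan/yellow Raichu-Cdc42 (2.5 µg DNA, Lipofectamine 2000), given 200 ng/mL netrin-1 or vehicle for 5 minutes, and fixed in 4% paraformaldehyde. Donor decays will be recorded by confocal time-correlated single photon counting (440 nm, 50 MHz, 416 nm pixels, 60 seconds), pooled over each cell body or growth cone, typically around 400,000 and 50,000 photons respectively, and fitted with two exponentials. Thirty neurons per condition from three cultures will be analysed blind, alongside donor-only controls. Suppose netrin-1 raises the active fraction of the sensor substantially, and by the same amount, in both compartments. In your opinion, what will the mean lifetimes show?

The mean donor lifetime should be shorter with netrin-1 than with vehicle, by about the same amount in cell bodies and growth cones.

When the Cdc42 in Raichu binds GTP, it engages the sensor's effector domain and brings the cyan and yellow proteins closer together. Increased energy transfer shortens the cyan lifetime, so more of the decay falls into the fast component. An equal rise in active fraction gives an equal fall in amplitude-weighted mean lifetime, provided the component lifetimes are alike in both compartments. Donor-only controls should show a longer lifetime that does not respond to netrin-1.

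Growth cones are thin and hold less sensor, which raises the question of whether low counts could create a false regional difference. That would matter for two-exponential fits to single pixels with a few hundred photons, but these decays are pooled. For a lifetime of roughly 2.5 ns, 50,000 photons give an ideal precision of about 10 ps, against about 4 ps for 400,000. Even allowing several times that error for the two-component fit, it is well below the roughly 100 ps or more expected from substantial activation, and averaging thirty neurons reduces it further. Each compartment is also compared with its own vehicle control at similar counts.

The growth cone values may scatter slightly more, but the design should correctly show comparable Cdc42 activation in both compartments at 5 minutes.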